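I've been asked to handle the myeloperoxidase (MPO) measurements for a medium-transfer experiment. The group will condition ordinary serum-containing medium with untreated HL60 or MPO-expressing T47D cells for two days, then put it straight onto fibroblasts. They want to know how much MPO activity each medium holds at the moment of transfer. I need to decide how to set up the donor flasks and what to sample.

My first thought is whether these flasks need catalase. Secreted MPO is knocked out permanently by peroxide in the medium, serum or not, and some lines lose more than others. That spoils any attempt to infer how active the enzyme was when it left the cell. For that purpose I would include catalase from the start, refresh it each day, add more at harvest, and wash it off after capturing the MPO.

But the group wants the activity that the fibroblasts will actually receive from untreated cultures. Whatever is lost over those two days is properly part of the answer. Protecting the enzyme during growth would change the very quantity I have been asked for.

So I'll take an aliquot at transfer, promptly capture its MPO on antibody-coated wells, wash, and read it with TMB against purified MPO. I'll describe the result as activity remaining per milliliter after two days. The donor cells will grow in their normal medium, with nothing added.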